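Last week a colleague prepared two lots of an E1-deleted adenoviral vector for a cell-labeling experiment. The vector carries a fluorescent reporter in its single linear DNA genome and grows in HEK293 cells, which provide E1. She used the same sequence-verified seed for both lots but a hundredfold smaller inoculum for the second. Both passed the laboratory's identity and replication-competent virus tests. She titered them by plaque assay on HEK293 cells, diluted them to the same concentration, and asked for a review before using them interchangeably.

Matching lots by plaque titer is standard practice, and its weakness in complementing cells is that a plaque need not contain the genetic element of interest. When that element occupies a separate segment whose protein the cells already provide, particles lacking it also count. After a very small inoculum, such particles probably build up through successive rounds of single infection, leaving a normal titer with much less activity.

That requires a segment that can be left behind. Her vector has one DNA molecule, which carries both the reporter and the viral genes needed for plaque formation. The cells replace E1, but every plaque still depends on that molecule. Using less inoculum cannot enrich particles missing a separate reporter segment, because there is none.

Her procedure is sound. She should average replicate plaque counts and calculate the volume per well as cell number multiplied by the desired plaque-forming units per cell, divided by titer. With the routine identity tests already passed, she can go ahead with either lot and her usual labeling controls.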